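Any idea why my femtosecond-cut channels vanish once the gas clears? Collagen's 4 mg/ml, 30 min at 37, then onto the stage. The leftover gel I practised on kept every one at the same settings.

My best bet is that the gel is too young. Collagen looks set at 30 minutes, but channels cut then can close as the gas propping them open dissolves, probably because the network is still too weak. If the leftover sat longer before you cut it, it had time to strengthen. Set the gel at 37 °C in a humid box on a prewarmed metal block, then cover it with warm PBS and leave it about 24 hours before writing. Keep the stage warm. A shorter wait may work, but the minimum is uncertain, so test before relying on it.

The next possibility, if you practised in a different dish or nearer the glass, is that the same settings deliver less energy to the focus in your real sample. Extra depth, PDMS or a different coverslip can weaken the cavitation that opens the lumen. Check the immersion and correction collar, then run a power ladder at the working depth in day-old gel. If one hard pass makes oversized bubbles, try several closely spaced, gentler ones, staying above the cavitation threshold.

Less likely, the gel is being squeezed by drying or uneven pressure at the ports. You'd see its edges move or neighbouring tracks shift. Keep both faces wet and the reservoir levels equal.

To separate these, cast three samples from one mix and write the same lines at the same depth after 30 minutes, a few hours and 24 hours, with a dish of leftover gel alongside each. If only older gels hold in both formats, it's gel age. If only the dishes hold at every age, look at the optics or mounting. The gas can linger for up to two hours. Judge about half an hour after it clears, using reflectance or 1 µm beads, because an open channel can become almost invisible in brightfield once it fills with liquid.

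If you just need the next run to work, cast 24 hours ahead, leave it under PBS at 37 °C and write the channels slightly oversized.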